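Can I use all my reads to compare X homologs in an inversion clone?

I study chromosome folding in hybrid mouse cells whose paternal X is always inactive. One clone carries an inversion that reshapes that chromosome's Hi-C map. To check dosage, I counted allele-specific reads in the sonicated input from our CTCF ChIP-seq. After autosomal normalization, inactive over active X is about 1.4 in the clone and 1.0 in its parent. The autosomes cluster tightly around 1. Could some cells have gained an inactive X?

Yes, that is the natural reading, and using all your reads is right.

There is a known way to get a false excess of the inactive X (Xi) over the active X (Xa), which is to treat Hi-C read ends as coverage. Contacts within a chromosome can overcount the Xi, sometimes more in a structurally edited clone than in its parent, so with Hi-C you would count only pairs between chromosomes. Your counts, however, come from ChIP input. It never underwent proximity ligation, so each pair is just the two ends of one fragment. There are no contacts to filter, and selecting interchromosomal pairs would leave you mostly chimeras and mapping errors.

Carry on with the standard analysis.

1. Remove duplicates and keep confidently mapped fragments, for example those with mapping quality of at least 30.
2. Assign informative fragments to a parent, counting each once, and total them by chromosome.
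3. Check the paternal/maternal ratio on each autosome and leave any clear outlier out of the baseline. Yours sound fine.
4. Compute Xi/Xa = (paternal X / maternal X) / (summed paternal autosomes / summed maternal autosomes).
5. Compare the departure from 1 with the scatter of the normalized autosomes. With tight scatter, 1.4 deserves to be taken seriously.
6. Plot the ratio in bins along the X. A whole-chromosome gain should raise it throughout, whereas a duplication should raise one segment.

If every cell has one Xa and either one or two copies of the Xi, the fraction with the extra copy is the ratio minus 1, or roughly 40% here. The ratio cannot supply absolute numbers, so count chromosomes by karyotyping or X-paint FISH. Then use Xist RNA FISH to see whether the extra copy is inactive, in which case those nuclei should show two clouds. If the gain is confirmed, subclone or thaw an earlier passage before continuing.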